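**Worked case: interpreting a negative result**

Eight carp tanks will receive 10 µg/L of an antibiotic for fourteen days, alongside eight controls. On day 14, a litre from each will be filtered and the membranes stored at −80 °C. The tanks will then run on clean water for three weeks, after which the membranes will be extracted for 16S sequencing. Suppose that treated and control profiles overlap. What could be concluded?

Weeks pass between treatment and measurement, which often lets a temporary response disappear. For that to happen, the measured material must keep turning over during the delay. Water left in tanks does, and its shift can fade within a week, probably through exchange, even while the fish's skin stays altered.

These bacteria, however, leave the tanks before washout begins. Frozen on a membrane, they neither grow nor get flushed away. They record the community after two full weeks of exposure, when even a slow, low-dose shift is best sought.

Read the result in the ordinary way. Compare the groups by PERMANOVA, with tanks as replicates, and report the effect size. If divergence from same-day controls is no greater than chance, label the day 14 water as having no detectable disturbance.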